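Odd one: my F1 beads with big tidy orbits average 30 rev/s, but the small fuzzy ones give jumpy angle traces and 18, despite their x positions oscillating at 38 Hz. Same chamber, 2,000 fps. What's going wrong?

Your small orbits are probably turning at 38 rev/s, and the angle calculation is losing turns. When the radius approaches the tracking noise or the error in the centre, points pass on the wrong side of that centre and unwrapping fails. Big tidy orbits can also really be slower, possibly from greater drag, although that cause is uncertain. At about 53 frames per turn, your frame rate is ample.

The quickest check is the two-sided spectrum of x + iy. Rotation gives a dominant peak at either plus or minus 38 Hz, whereas rocking gives roughly equal peaks. Make sure a stuck bead lacks that peak, to exclude vibration.

If it is rotation, use the spectrum to select and measure all your beads. Accept those with excess power in the motor's direction, using a threshold that almost none pass without ATP. Subtract reverse from forward power and fit a Gaussian, whose centre gives the speed. Your tidy beads should still give about 30.

If you also need angle traces, try these in order:

- Subtract drift and refit the centre over short windows, correcting any ellipticity before calculating angles.
- Smooth x and y over three to five frames before taking the angle. Smoothing afterwards cannot recover lost turns.
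- Improve localisation with more light or a Gaussian fit, avoiding saturated pixels.

The angle-based speed should climb towards 38. If the orbit still has no visible hole, keep its spectral speed and leave it out of step analysis. If clean traces still average 18, look for real pauses, since the spectral peak mainly reports running speed.

Avoid simply discarding the small orbits, as that would bias your mean towards slower motors, lowering Vmax even when Km and the kinetic fit look normal.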